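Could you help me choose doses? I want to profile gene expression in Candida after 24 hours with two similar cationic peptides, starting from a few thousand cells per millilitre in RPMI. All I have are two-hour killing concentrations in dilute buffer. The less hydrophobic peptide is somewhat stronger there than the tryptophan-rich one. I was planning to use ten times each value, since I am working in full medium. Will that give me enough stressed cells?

Numbers like yours come from briefly exposing many cells with little salt present, which hides differences in salt tolerance. In dilute RPMI cultures, your stronger peptide may need tens of times more, while the tryptophan-rich one may stop growth at its buffer value. Tenfold could leave you nothing to harvest. Titrate each by XTT under your final conditions, then use one quarter to one half of its 90% inhibitory concentration, even if that falls below the buffer value. These fractions are unvalidated for expression work, so confirm partial growth and intact membranes.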